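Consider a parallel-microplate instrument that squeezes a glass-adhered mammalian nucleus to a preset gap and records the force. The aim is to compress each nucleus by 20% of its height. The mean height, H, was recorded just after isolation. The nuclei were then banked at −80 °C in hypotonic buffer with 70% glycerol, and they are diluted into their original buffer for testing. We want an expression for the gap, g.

The usual choice, g = 0.8H, assumes that restoring the buffer restores the size, but such nuclei can stay about a third lower and a quarter narrower. Compression starts at the actual height h, so strain is (h − g)/h. With h ≈ 0.67H, the gap exceeds the height, and the plate never touches a typical nucleus. Setting strain to 0.2 instead gives g = 0.8h. Because the shrinkage factor is tentative, measure h for every thawed nucleus, and compare stiffness only between nuclei with the same storage history.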